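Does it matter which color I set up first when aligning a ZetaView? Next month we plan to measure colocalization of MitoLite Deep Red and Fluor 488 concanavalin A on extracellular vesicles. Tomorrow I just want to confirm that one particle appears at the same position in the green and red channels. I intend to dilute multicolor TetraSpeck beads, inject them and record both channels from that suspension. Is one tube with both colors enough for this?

Best answer: Yes, one tube is enough, and the beads need no special preparation for either color.

Order matters when you stain vesicles with your two dyes. Purified EVs incubated with MitoLite and concanavalin A at the same time show little or no MitoLite signal in nanoparticle tracking, so double positives go uncounted. For next month's samples, you will want to incubate with MitoLite first, add the lectin later and compare each channel with its single stain.

Tomorrow's job involves no staining, however. TetraSpeck beads come with their fluorophores already built in, and you are adding neither MitoLite nor concanavalin A. Whatever lies behind the interference between those reagents, it has no opportunity to act in your bead suspension. Having both colors on each particle is exactly what an alignment requires, because it gives the two channels the same objects to locate.

Resuspend the beads well, dilute them into the instrument's counting range, focus, and record green and red. Run your usual alignment from that single tube.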